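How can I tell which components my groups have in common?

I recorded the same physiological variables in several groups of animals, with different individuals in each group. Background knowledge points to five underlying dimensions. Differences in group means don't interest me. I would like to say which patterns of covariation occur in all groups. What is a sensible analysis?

Best answer: The customary route is to run separate PCAs and accept matches with Tucker congruence of at least .95, but this misses a lot of real sharing. Every solution picks up its own noise, and rotation can leave shared and group-specific patterns blended. Even rotating for maximal congruence, you might miss exact sharing about half the time. A coefficient of .89 is therefore poor evidence of a difference.

Use common and cluster-specific simultaneous component analysis. Standardize within groups, then fit Xᵢ ≈ Fᵢ[C, Bᵢ]ᵀ to all groups by alternating least squares. C contains s loading columns that are identical everywhere, Bᵢ contains group i's other 5−s columns, and the scores Fᵢ are uncorrelated with unit variance.

Record the explained variance R(s) for s = 0 through 5. Pick the s with the largest [R(s)−R(s−1)]/[R(s+1)−R(s)], with both differences expressed as losses and the costlier next step placed on top, that is, maximize [R(s)−R(s+1)]/[R(s−1)−R(s)]. Plot the curve too, since no such ratio can select zero or five. Performance with very few groups is untested, so compare neighboring solutions.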